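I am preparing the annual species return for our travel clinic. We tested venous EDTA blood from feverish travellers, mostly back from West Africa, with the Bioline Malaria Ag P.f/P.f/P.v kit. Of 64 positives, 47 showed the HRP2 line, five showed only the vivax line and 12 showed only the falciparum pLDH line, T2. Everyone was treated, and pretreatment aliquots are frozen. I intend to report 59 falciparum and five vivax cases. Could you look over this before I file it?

Filing 59 could overstate falciparum and leave travellers with unrecognised ovale malaria open to relapse. T2 can also react with P. malariae and P. ovale, probably through shared pLDH epitopes, and most such infections seem to show that line and no other. I would proceed as follows.

1. Change the 12 records to "malaria positive, species unresolved". Do not enter them as falciparum pending confirmation. Your malaria total remains 64.
2. Keep the 47 as falciparum and the five as vivax, remembering that coinfections remain possible.
3. Send the 12 aliquots for PCR covering falciparum, vivax, malariae and ovale, or obtain expert microscopy on the original films.
4. Call back anyone with ovale to be assessed for relapse prevention. Consider hrp2/3 deletions only where PCR finds falciparum.
5. If the return is due first, state that falciparum numbers 47 without the unresolved cases and 59 with them.

The evidence is limited, particularly for ovale, and not every laboratory sees this behaviour. Tabulate line pattern against PCR species in your archive to learn whether your kits show it.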